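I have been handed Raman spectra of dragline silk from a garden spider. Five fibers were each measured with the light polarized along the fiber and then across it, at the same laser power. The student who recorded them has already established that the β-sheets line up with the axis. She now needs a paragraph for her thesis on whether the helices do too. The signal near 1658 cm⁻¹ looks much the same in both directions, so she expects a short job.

The 1658 cm⁻¹ signal can contain two kinds of helix with opposite polarization. With P = (I∥ − I⊥)/(I∥ + I⊥), perfectly axial α-helices should give about +0.71 in amide I, and 3₁-helices about −0.73. Comparable contributions therefore cancel, and an aligned mixture looks random. In amide III the values are −0.53 and +0.89, which cancel at a different composition. My answer has to rest on the other helical bands.

I will fit each pair of spectra jointly over 1150–1750 cm⁻¹, preserving relative intensities and sharing the positions, widths and shapes of Gaussian–Lorentzian peaks. Amide I needs 1640 (coil), 1658 (helix), 1671 (sheet), and 1684 and 1698 cm⁻¹ (turns). Amide III needs about six components, including 1266 and 1241 cm⁻¹. I also need 1416 cm⁻¹ and its neighbors.

Then I will calculate P from heights. Uncertainties will come from the replicate fibers and about 15 refits, with starting positions and widths shifted by ±5 cm⁻¹ and heights by 10%. Coil should come out near zero, and the sheet bands should agree in magnitude, with amide I negative. I must also see whether 1266 holds up when I change neighboring widths. I cannot lean on 1241 alone, since aligned sheets make it positive too.

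If 1658 is near zero while 1266 and 1416 are clearly polarized, I will report oriented helices, probably of both types. Opposite signs in amide I and III would identify the dominant type from the values above, assuming axial alignment. I will write "consistent with random" only if every helical band is near zero with small uncertainty. Anything else is inconclusive.

Evidence for this cancellation is limited, so I would suggest solid-state ¹³C NMR to check for both types. Her paragraph should also say that these spectra cannot separate proportions from degree of alignment, assume symmetry around the axis, and can miss some tilted arrangements.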